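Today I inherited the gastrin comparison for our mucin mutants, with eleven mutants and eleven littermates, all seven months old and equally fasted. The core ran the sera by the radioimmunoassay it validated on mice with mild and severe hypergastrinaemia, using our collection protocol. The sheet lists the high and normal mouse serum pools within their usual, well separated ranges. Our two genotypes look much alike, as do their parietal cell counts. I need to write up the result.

I will go straight to estimating the genotype ratio from these values. After averaging each animal's replicates, I will take natural logs and calculate exp(mean ln mutant − mean ln littermate). Exponentiating the limits of the Welch interval will give me its 95% confidence interval.

A flat gastrin result is suspect when it comes from an assay, typically one made for humans, that has never been shown to pick up an elevation in mice. Then even good standards and spikes leave open a false negative. Here the core has already demonstrated that its assay detects both small and large rises in mouse serum handled our way, and the routine mouse pools show that this run worked. The cell counts give me no conflicting physiology to explain either.

There is therefore no reason to obtain extra control animals or repeat the measurement elsewhere. If the interval includes one, I will write that we detected no difference at seven months and give the limits, so readers can see how large a change remains plausible.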